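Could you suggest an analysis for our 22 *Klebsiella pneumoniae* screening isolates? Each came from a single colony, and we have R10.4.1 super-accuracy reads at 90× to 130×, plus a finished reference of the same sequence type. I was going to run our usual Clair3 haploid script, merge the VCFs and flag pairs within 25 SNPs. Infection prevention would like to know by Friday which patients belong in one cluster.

A quick merge could make patients look either too close or too distant. With `--haploid_precise`, Clair3 throws away some real SNPs as supposedly heterozygous. Losing one in every carrier shrinks distances, whereas losing it in only some creates differences when gaps are filled with reference bases. I would proceed as follows.

1. Map the reads and run Clair3 with the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`.
2. Run PACU on those alignments too. This matters most, since rechecking Clair3's output cannot reveal sites it never lists.
3. Filter at about 0.8 allele frequency, choosing quality thresholds from each caller's own scores.
4. Combine all sites and recount them in all 22 isolates. Demand a clear majority on both strands, or write N.
5. Examine disagreements without the haploid flag. Restore only calls backed by PACU and the reads, because most heterozygous calls are false.
6. Leave uniquely mapped, normal-depth repeats unmasked, and compare what Gubbins removes from each call set.
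7. Build a tree per caller and report conflicting branches as unresolved.

Check pairs near 25 SNPs using polished assemblies. The pooling and rescue steps are unbenchmarked, so validate some isolates with Illumina.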